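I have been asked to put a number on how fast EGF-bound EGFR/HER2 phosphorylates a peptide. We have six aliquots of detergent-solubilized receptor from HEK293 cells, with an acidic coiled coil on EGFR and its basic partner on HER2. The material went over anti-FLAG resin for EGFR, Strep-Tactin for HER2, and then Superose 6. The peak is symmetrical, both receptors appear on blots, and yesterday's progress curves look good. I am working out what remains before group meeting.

I should measure how much of this pool is heterodimer before assigning it a rate. EGF drives EGFR to pair with itself much more strongly than with HER2, and roughly half the dimers can be homodimers even after this purification. They would coelute with the heterodimer, and both blots would still be positive.

First, I will gauge the competition using differently colored fluorescent receptors and fluorescence-detection gel filtration, with and without EGF and tether. Easy homodimer formation alongside tether-dependent heterodimer formation would be a warning.

The essential measurement is the EGFR:HER2 molar ratio, R, in the aliquots I actually assay. Quantitative mass spectrometry will provide it. If only these two dimers are present, the heterodimer fraction is f = 2/(R + 1), so R = 3 would mean half. I will also check for drift across the peak and request cryo-EM classification allowing both species, counting particles before any classes are discarded. Those counts will only approximate solution abundance.

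Next, I will replace EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. This disrupts homodimers while sparing HER2 binding and phosphorylation. Replacing HER2's arm, residues 270–285, impairs the heterodimer and gives me a negative control. Neither variant is validated for purification or turnover work, so each needs its own composition check.

Finally, I will assay EGFR homodimers under matched conditions and calculate k_hetero = [k_obs − (1 − f) × k_homo]/f, with all rates per dimer and the uncertainty in f propagated. This assumes independent contributions and is untested here, so I will compare it with the EGFR arm variant preparation.

Yesterday's rate is not even a minimum, since at f = 0.5 the truth could lie between zero and double that value. For now, my slide will give the preparation's activity and say the homodimer contribution is undetermined. Any corrected number will describe tethered receptors in detergent.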